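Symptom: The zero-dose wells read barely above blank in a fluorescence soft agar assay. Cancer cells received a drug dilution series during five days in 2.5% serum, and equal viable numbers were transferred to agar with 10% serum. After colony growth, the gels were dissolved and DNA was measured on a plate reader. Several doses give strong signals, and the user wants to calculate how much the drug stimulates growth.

Action: Rerun the series, including its zero dose, alongside untreated cells precultured in 10% serum. Whatever the readout, days of serum restriction can suppress later colony growth even in fully supplemented agar, so normalizing to zero dose may overstate stimulation. The effect is sparsely documented, and this control tests for it.

If the added cells grow while viable zero-dose cells do not, preculture lowered the baseline. Subtract the matched zero-dose signal from each dose and display the full-serum value alongside. Doses that merely reach it may be preserving ordinary growth. If both controls fail, examine viability, the gel, and the stock.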